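How much of what I detect did my own preparation make? I have been reading that proteins made in red blood cell precursor lysate can pick up phosphates from its enzymes. In a later degradation assay, this head start helps them reach a protected form, so too little seems degradable.

Likewise, digesting transfer RNA for mass spectrometry turns part of certain modified uridines into an unidentified heavier product, probably during cleavage, and they get undercounted. Both procedures do a second job that nobody requested.

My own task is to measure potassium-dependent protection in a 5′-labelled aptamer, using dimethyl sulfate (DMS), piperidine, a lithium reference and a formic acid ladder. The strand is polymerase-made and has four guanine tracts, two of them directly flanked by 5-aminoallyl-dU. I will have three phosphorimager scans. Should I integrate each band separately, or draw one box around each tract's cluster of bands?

A box assumes that everything inside came from one kind of target. But reactive treatments can act on other susceptible groups too, and pooling hides what they produce. DMS and piperidine stand where the lysate and digestion enzymes stood, and my unusual uridine is the additional substrate. A band from it beside a protected tract could pass for an exposed guanine, so I would underestimate protection and might dismiss a real part of the quadruplex.

The analogy only tells me where to look. That aminoallyl-dU really is cleaved in both the DMS and formic acid reactions is an observation, with no known mechanism. And whereas the RNA's extra form belongs in the total, mine must stay out.

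I'll integrate separately, reading the ladder as A, G and aminoallyl-dU, and the DMS lanes as G and aminoallyl-dU. After subtracting background and normalising to total lane signal, I'll calculate 1 − (potassium intensity / lithium intensity) for each guanine. The aminoallyl-dU bands get their own marks and no protection score.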